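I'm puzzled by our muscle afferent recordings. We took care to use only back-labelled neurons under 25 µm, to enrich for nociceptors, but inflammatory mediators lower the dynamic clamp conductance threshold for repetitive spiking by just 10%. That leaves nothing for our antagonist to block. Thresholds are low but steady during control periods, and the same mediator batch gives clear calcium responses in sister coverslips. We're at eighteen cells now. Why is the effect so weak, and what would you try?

My best bet is a floor effect created by your size cutoff. Small neurons often fire repetitively with little added conductance, so mediators can't lower their threshold much further. Larger ones start higher and fall to a similar level, giving a bigger shift. Your steady baselines and calcium responses argue against drift or a bad batch.

Before recording more, plot each cell's threshold change in nS/pF against its baseline, using separate control measurements for the two axes to avoid a spurious correlation. If the higher-threshold cells fall furthest and end near the others, that supports a floor.

Then pilot six to eight labelled neurons of about 30 to 40 µm (the best cutoff varies with species) that spike once at baseline and need substantial conductance to convert. Muscle nociceptors include medium-sized cells, so this is reasonable, though you should check identity afterwards with capsaicin, ATP or acid. Set the baseline criterion in advance, and use one cell per coverslip. Measure from −65 mV at each condition's own rheobase, and analyse absolute differences, since the threshold can fall to zero.

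If your plot instead shows a few strong responders among many unchanged cells, receptor expression is the likelier limit. Check that the calcium responders are actually back-labelled, and target their size range. If even high-threshold cells respond weakly, try perforated patch at 32 to 35 °C with five to ten minutes of exposure, since dialysis can blunt sensitisation.

Should you need to stay with small cells, which may still be sensitised in other ways, try rheobase or spikes during a one-second ramp, and omit NGF from the culture medium if possible. Hold off on the antagonist until you have a reproducible effect, ideally around 30% or more.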